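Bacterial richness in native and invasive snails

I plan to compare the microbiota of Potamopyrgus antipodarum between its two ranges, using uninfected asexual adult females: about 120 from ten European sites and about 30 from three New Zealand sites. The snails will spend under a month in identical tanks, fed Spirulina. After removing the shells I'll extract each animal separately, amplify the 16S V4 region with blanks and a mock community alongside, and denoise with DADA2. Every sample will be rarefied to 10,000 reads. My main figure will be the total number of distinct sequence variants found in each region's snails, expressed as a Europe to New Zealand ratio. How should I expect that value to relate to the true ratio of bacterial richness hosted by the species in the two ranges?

Your handling steps each change what gets counted. Tank water and Spirulina replace some wild bacteria and contribute their own DNA, probably making the regions more alike. Shell removal discards the shell biofilm while transferring a little to the tissue, and extraction and V4 primers favour some taxa. These effects are shared, so they should distort the ratio less than the absolute counts, although you will be describing briefly captive snails.

Reagents and PCR also add stray variants. Blanks, the mock community and DADA2 should keep these few, but any remaining ones accumulate with every extra sample.

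Real variants accumulate in the same way, and that is the larger problem. Rarefying equalises reads per snail, but your regional totals draw on 1.2 million reads from 120 snails at ten sites versus 300,000 from 30 snails at three. The imbalance would be harmless only if 30 snails captured nearly everything, which is implausible when many variants occur in one animal or site. As a rough illustration, if richness grows with the square root of sample number, identical regions would give a ratio of two.

Expect your ratio to overstate Europe's relative richness, plausibly by around twofold, enough to conceal or reverse a true European deficit. Instead, repeatedly draw three European sites and match snail numbers per site to New Zealand, then report that ratio with accumulation curves. Show per-snail richness too, accounting for site. Three New Zealand sites will support a comparison at equal effort, but not a range-wide total.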